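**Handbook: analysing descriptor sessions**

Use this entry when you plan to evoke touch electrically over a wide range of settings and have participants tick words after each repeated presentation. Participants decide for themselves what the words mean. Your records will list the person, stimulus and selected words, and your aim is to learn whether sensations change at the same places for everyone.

1. Tabulate each person's word proportions, x, by stimulus, using felt trials only so that missed stimuli do not count as descriptions.
2. Within each person, calculate d(a,b) = √Σₖ(x(a,k) − x(b,k))² for stimuli a and b, summing over words k. People choose different words for identical stimulation, so word correlations can badly understate shared changes, even after baseline subtraction. Distance registers a change whichever words carry it.
3. Keep each stimulus pair once, omitting the diagonal because its zeros always match.
4. Correlate these distances between every two people, and report Pearson's r as their coarse agreement on where sensation changes.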